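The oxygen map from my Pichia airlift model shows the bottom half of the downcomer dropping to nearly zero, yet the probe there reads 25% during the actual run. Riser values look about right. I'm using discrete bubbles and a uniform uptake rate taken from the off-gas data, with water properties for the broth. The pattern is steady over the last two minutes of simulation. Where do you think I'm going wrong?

My best bet is that your model carries too little gas into the downcomer. Salts and any methanol in Pichia broth suppress coalescence, so the real vessel probably has small bubbles that travel down and keep supplying oxygen. Water settings tend to give larger ones, which rise at about 0.23 m/s and escape at the top.

Plot gas fraction down the downcomer and see whether oxygen collapses just below where the bubbles run out. Then multiply your uptake rate by the travel time to the probe. At 150 mmol/L/h, for example, cells consume nearly 20% of air saturation per second. If no plausible liquid speed would leave 25% at the probe, either bubbles are supplying it or the reading is wrong.

If gas is missing, rerun with coalescence off and a size distribution of roughly 0.5 to 3 mm, ideally based on photographs of sparged spent broth with your usual antifoam. Check that bubbles are removed only at the liquid surface and that saturation includes hydrostatic pressure. Smaller bubbles also raise riser transfer, so confirm that riser oxygen and overall holdup still match.

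The next candidate is slow simulated circulation, which is likelier if that calculation shows a modest speed increase would close the gap. Time a salt or acid pulse around the real loop and compare it with the model. If the model is slow, refine the bottom clearance to about ten cells and check the liquid level above the draft tube. If you group bubbles into parcels, also check their force scaling before tuning bubble sizes. M-Star's usual third-law coupling exponent of 0.5 makes 50 bubbles push like seven, slowing the loop, so try 1, or as close as stays stable.

The probe could also read high through a zero offset or bubbles collecting on its tip. Check its zero in nitrogen, and convert the model output to percent saturation using the probe's calibration pressure.

Do replace uniform uptake with a Monod term, but it only acts near zero and won't get you to 25%. If the mismatch survives these checks, measure downcomer holdup with two pressure taps and fit the bubble sizes to that, keeping oxygen as your independent test.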